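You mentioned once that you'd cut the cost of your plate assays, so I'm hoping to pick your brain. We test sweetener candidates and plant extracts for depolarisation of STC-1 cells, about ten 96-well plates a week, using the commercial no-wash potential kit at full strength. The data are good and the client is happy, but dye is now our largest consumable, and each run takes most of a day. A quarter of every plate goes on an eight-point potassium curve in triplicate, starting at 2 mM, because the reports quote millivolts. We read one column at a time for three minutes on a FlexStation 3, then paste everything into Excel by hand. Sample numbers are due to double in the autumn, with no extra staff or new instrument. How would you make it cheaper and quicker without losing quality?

I'd dilute the dye, shrink the potassium curve and shorten the read, since twelve columns at three minutes costs 36 minutes a plate.

First, compare full, half and quarter strength dye on one plate, using potassium, a weak active and a coloured extract. Half strength often works, but the quencher is diluted too, so choose the lowest that preserves weak responses and a Z′ above 0.5. Half-area plates can save more if the pipetting leaves your cells attached.

Next, run the full curve once per day and dye lot, keeping just vehicle and three potassium levels, say 15, 40 and 100 mM, in duplicate on each plate. That frees 16 wells. Drop the 2 mM point and fit only above 10 mM, since cells depart from Nernst behaviour near resting potassium. With blue FLIPR dye, background-subtracted ln(F/F0) against ln(K) should have a slope around 0.6 to 0.7, though plate readers may differ. Well below that, the cells may depolarise less than predicted, inflating your millivolts, so verify by patch. Unless checked that way, report the millivolts as potassium-equivalent estimates.

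For speed, truncate your existing traces at 60 and 90 seconds and see whether the conclusions change. A 90-second read absorbs the doubling by itself. If responses hold a plateau, whole-plate reads before and after addition are faster still, though they miss transients. Stagger dye loading so each plate gets the same incubation.

Finally, replace the pasting with a SoftMax Pro template or a script that reads exports and plate maps. Keep cell-free checks for extract interference, and run both protocols side by side for a week to show the client they agree.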